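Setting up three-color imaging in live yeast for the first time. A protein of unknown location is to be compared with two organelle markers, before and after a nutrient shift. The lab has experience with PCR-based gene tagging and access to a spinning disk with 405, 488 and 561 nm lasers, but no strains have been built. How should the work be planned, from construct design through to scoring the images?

I would tag the unknown protein with mNeonGreen and the markers with mScarlet-I and mTagBFP2, all at their native loci. Blue is usually weakest and 405 nm light most damaging, so give it the more abundant marker. Keep it for an internal organelle where surface signal can be ignored, since mTagBFP2 fusions can show a spurious plasma membrane ring that varies between experiments. ER and plasma membrane markers are therefore better in red. If you have no candidate compartments, image the green strain first, then choose. Good markers include Vph1 (vacuole), Sec63 (ER), Tom70 (mitochondria) and Sec7 (late Golgi).

Use yeast-optimized C-terminal cassettes with a short linker, 40 to 50 bases of homology and three different selections. Tag the N terminus instead if there is a C-terminal targeting signal or lipid anchor. Choose an ADE2 background to avoid red pigment fluorescence. Check both junctions by PCR, compare growth with the parent, and keep two independent clones plus each single-color strain.

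Grow cells at 30 °C in low-fluorescence synthetic medium to an OD600 of 0.3 to 0.6, and attach them to concanavalin A-coated glass-bottom dishes. Shift with three washes of warm medium, alongside a mock shift. Try 0, 15, 30 and 60 minutes, using fresh fields each time. Microfluidics is better for following individual cells through fast changes.

With a 100x oil objective, start at 100 to 200 ms exposures and 0.3 µm steps through the cell. Take channels sequentially at each plane, blue last, because organelles move. Check autofluorescence with the untagged parent, bleed-through with the single-color strains and alignment with multicolor beads, then fix the settings.

Segment cells from brightfield and measure the fraction of background-subtracted green signal within each marker's mask, relative to the mask's share of the cell. Leave any surface ring out of the blue mask. For puncta, count overlaps against a randomized control. Score blind, with at least 100 cells per condition in each of three independent experiments, and treat the experiments as your replicates.

Pilot the shift on the markers first, since starvation reshapes organelles. If green appears in the vacuole lumen, check by western blot for free fluorescent protein, which indicates degradation.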